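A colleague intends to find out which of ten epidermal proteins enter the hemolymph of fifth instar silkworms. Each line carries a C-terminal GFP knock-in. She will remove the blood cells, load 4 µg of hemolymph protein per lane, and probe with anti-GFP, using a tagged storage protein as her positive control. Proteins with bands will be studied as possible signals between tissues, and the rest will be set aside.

The step to change is setting the rest aside. An abundant storage protein will show that the blot works, but it cannot show how many circulating proteins escape detection. In Drosophila larvae, similarly loaded blots of unenriched hemolymph miss on the order of half or more of known circulating fusions. Silkworms could fare better or worse, so she should find out before interpreting blanks.

First, and most importantly, she should assemble several proteins known to circulate at this stage, with the same kind of GFP knock-in as her candidates.

Second, she should blot them beside hemolymph from untagged silkworms, at 4 µg and at a several-fold higher load. She must be able to distinguish bands of the expected size from background and count the proteins that lack one.

Third, she should compare the detection rates of candidates and controls at the same load. If they are similarly low, the assay alone could explain the empty lanes, though no missing candidate is thereby shown to circulate.

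Fourth, if controls remain absent at the higher load, she should try enriching those samples by GFP immunoprecipitation.

Finally, for a valuable candidate that remains blank, she could overexpress the fusion and blot again. In flies this can expose a protein that is invisible in its knock-in, but that knowledge rests on a single protein. It also requires a new line and leaves circulation at native levels unproven.

Is heavier loading or enrichment sure to bring the bands back? No, neither is an established fix. They might help if faint bands are hidden in background, but might do nothing if the tag is removed during processing, and both explanations are guesses. Recovery of the missing controls is how she can tell whether they help.

If nearly all controls appear at one load, she should screen at that load and give blanks more credit. If many remain absent, she should report blank candidates as inconclusive and test them by another assay before setting any aside.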